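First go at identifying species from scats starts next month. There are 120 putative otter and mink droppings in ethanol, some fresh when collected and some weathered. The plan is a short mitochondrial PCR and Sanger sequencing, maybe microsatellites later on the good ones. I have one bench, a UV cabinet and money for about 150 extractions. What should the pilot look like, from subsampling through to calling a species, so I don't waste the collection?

I'd pilot 24 scats, half fresh and half weathered, plus two blanks and one known tissue from each species. Those 28 extractions leave 122 for the remaining 96 scats, blanks and repeats. Extract the references last.

Take about 200 mg from the outer surface with a fresh blade, avoiding bones and scales, and keep the rest in ethanol at minus 20°C. Evaporate the ethanol fully, use a stool kit with inhibitor removal and elute in 100 µL. Reserve the UV cabinet for PCR setup, bleach the bench between stages and open products in another room, even a borrowed one.

Choose published mustelid primers for about 150 to 250 bp of cytochrome b or control region, since universal primers often amplify prey. Run 2 µL neat and at 1:10, with 0.4 µg/µL BSA, 40 cycles and no-template controls. If only the dilution works, you have inhibition. If neither does, try a shorter target before re-extracting.

Sequence both directions and compare with verified references, including polecat, stoat and marten. Call a species at 98% identity or better, with clear separation from the next species and clean blanks. Repeat mixed traces, and record failures as unidentified.

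Proceed if roughly three quarters of the fresh scats work, and expect fewer from weathered ones. Freeze an aliquot of strong extracts for microsatellites, especially from otter anal jelly.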